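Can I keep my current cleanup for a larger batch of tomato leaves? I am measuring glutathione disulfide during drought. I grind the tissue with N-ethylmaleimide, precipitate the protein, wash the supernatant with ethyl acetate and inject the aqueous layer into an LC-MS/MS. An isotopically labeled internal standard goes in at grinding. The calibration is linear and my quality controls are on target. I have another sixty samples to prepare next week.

Solvent left in an aqueous extract can slow glutathione reductase, so it matters when the signal is an enzyme cycling rate and the extract forms much of the reaction. Ethyl acetate is especially harmful there, and octanol is the better choice. Your signal comes from a mass spectrometer, with no enzyme to inhibit, so keep your cleanup. Divide each analyte peak area by the internal standard area, read the ratio against your calibration, and correct for extract volume and leaf mass. Continue running blanks and quality controls with each batch.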